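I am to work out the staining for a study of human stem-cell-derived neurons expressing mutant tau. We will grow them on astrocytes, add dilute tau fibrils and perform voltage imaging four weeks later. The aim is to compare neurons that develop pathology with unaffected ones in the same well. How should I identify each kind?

Whatever I choose, I will be interpreting missing signal in a treated sample. Treatments reach further than intended, and soluble things tend to go first. When leaky bacteria are exposed to protease, soluble internal proteins can disappear even while an anchored control survives.

If I extracted with detergent, inclusions would be my survivors, and diffuse phospho-tau could vanish unnoticed. I might put affected cells among my controls and underestimate the damage. Extraction can hide widespread seed-induced AT8 staining in P301S transgenic neurons, but labs' findings conflict, and for human cells I can only suspect it.

So I'll start with seeded and unseeded wells, applying 4% paraformaldehyde first and permeabilising second. If AT8 distinguishes them, I'll leave recorded wells unextracted and score early pathology apart from inclusions. If it is bright everywhere, as it may be with viral overexpression, I'll abandon the early category and use MC1, pFTAA or extraction. Whichever happens, I'll record unseeded mutant-tau wells to see whether inclusion-negative neighbours match them.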